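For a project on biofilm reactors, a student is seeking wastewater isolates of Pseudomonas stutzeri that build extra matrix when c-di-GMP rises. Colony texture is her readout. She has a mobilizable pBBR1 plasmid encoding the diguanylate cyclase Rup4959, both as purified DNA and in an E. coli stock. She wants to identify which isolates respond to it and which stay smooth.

**Which stock should she use, and why?**

She should use the E. coli stock for triparental mating, incubating it overnight on a filter with the recipient and a pRK600 helper. She then selects on medium that supports none of the parents alone. Electroporating the DNA is quicker, but reportedly rearranged such plasmids in P. putida, whereas conjugation did not. Losing cyclase activity while keeping resistance would make a useful isolate look unresponsive. This evidence comes from one laboratory and another species, so mating is a cheap precaution here.

**How many colonies should she examine?**

She needs at least 50 exconjugants per isolate, viewed under a stereomicroscope after 48 hours at 30°C beside empty-vector controls. Some backgrounds may split into types that a handful would miss, so she should tally and keep each type.

**When can she attribute smoothness to the isolate?**

She must first match its recovered plasmid to the original by digestion or sequencing. Next she cures the isolate without selection, confirms the loss, repeats the mating, and examines another 50. Smoothness that recurs with an intact plasmid points to the host.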